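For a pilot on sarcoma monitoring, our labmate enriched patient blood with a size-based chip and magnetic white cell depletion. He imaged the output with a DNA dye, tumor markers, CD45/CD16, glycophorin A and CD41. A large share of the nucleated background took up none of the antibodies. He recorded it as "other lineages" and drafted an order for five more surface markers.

The telling detail is DNA without any surface marker after size selection and depletion. That suggests bare nuclei, which can be the largest background class, well above erythroblasts. Five more surface antibodies would not label them.

He should instead add fluorescent concanavalin A, which binds the nuclear envelope, and calibrate it against whole cells and prepared nuclei. Lectin-positive events negative for every antibody count as bare nuclei once brightfield confirms they lack cytoplasm. His panel may then explain over 90% of background, but evidence is limited, so he should verify that fraction himself.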